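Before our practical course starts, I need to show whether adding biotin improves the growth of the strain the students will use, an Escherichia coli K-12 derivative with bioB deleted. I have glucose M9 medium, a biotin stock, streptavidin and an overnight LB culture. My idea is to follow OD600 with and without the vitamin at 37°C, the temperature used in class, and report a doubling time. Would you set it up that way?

Yes, go ahead at 37°C. Temperature can hide a vitamin's benefit when the bacterium makes its own supply, because synthesis may keep up at the optimum and fall short elsewhere. Even that effect is inconsistent across labs and has to be checked strain by strain. Your strain lacks bioB, which encodes biotin synthase, so it needs outside biotin at its optimum too. You have no reason to search other temperatures.

1. Clear the medium of stray biotin. Use clean vessels, and treat the M9 with streptavidin if any ingredient might contain traces. Very small amounts can feed this strain.

2. Wash the LB culture in unsupplemented M9 and dilute it to about OD600 0.0001. This keeps biotin from the starter from sustaining much growth.

3. Prepare replicate wells with no biotin and with 4 nM biotin, alongside uninoculated blanks. Add a higher dose in a few wells to confirm that 4 nM is enough for this strain.

4. Incubate at 37°C with shaking. You can use 500 µL per well in a 48-well plate and take a reading every 15 minutes.

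5. Estimate the duration from lag + doubling time × log2(target OD/starting OD). Reaching OD600 0.1 requires about ten doublings, so a day should normally cover the supplemented culture. Follow the unsupplemented wells for just as long.

6. For each growing culture, fit a line to ln(blank-corrected OD) against time within the exponential phase. Divide ln2 by its slope to obtain the doubling time, and report it for glucose M9 at 37°C.

Expect sustained growth only where biotin was added. Record flat wells as showing no growth, without assigning them a doubling time. If those wells do turn cloudy, look for biotin in the medium, carryover or a contaminant. Repeat the comparison from fresh colonies, and then use it in class as planned.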